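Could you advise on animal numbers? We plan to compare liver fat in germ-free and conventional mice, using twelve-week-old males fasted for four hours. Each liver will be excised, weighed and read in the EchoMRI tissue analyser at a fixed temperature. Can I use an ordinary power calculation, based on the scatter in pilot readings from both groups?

That depends on whether the signal you call fat has other contributors, since they would inflate it and more replicates wouldn't help. In RNA sequencing, for instance, reads can pile up for unknown reasons on a transcript's noncoding tail, making a scarce peptide look abundant.

Germ-free mice and EchoMRI do bring such a problem to mind. In whole-body scans, the huge caecum is inconsistently counted as fat. Body-weight corrections and caecum-free rescans don't solve this, which is why adiposity comparisons rely on blind depot dissection.

But caecal contents have to be inside the instrument to contribute, and yours will hold only liver. Go ahead with the ordinary calculation. Choose the smallest difference in liver fat that matters, take the standard deviations from your pilot, and count each mouse as one replicate.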